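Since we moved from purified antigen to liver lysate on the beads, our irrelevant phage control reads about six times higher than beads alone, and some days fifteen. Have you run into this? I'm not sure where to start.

This is common with lysates, and my best bet is that phage are sticking nonspecifically, although liver can also give signal without any phage. Start with one plate comparing lysate beads and blocked, uncoated beads, each unstained, with detection reagents only, and with irrelevant phage plus detection.

- If the rise needs phage, it is stickiness. Block beads and phage separately for an hour in 3% BSA, wash five times with 0.1% Tween 20, and try 300 to 500 mM NaCl. Keep phage input constant, since changing titres could explain your bad days. If you detect with anti-pVIII, also try adding it straight to the bead and phage mixture at 1 µg/mL, washing only afterwards. This can lower and steady the background, probably because free phage absorb excess antibody. It may dim binders too, so compare both orders across 10^8 to 10^10 phage/mL.
- If detection reagents alone raise it, they are probably binding something from the liver. Endogenous biotin binds streptavidin, and tissue IgG can bind your secondary. A directly labelled anti-M13 avoids both.
- If unstained lysate beads are already high, suspect autofluorescence and move to a far-red dye. With an HRP readout, test substrate alone and quench any endogenous activity with hydrogen peroxide.

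Include a known binder if you have one, and choose conditions by how well it separates from the control.

If the background persists, recouple with three to ten times less lysate, spun at 16,000 g or more for 20 minutes and drawn from beneath the fat layer. Freeze that lysate in single-use aliquots, because repeated thawing creates sticky aggregates.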